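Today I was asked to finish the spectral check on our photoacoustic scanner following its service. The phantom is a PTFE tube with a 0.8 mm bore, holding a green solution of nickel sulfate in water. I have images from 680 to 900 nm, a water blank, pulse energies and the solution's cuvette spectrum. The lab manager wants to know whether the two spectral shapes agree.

Narrow PTFE would worry me with aqueous indocyanine green, which adsorbs to the wall and seems to aggregate, producing a ring and a redder spectrum. This tube holds nickel sulfate, though, which stays dissolved and keeps its spectrum. The ordinary comparison is appropriate.

I'll average over the tube, divide by pulse energy at each wavelength and subtract the blank treated the same way. Then I'll scale that curve and the cuvette spectrum to their maxima and overlay them. Any substantial mismatch will send me to the scanner, illumination or processing.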